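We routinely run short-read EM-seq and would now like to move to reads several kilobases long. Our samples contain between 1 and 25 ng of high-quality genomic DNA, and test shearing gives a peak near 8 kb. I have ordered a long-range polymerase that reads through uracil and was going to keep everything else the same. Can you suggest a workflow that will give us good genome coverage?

Keep that polymerase, but also revise how you separate the strands. Your present 20% formamide at 85 °C will work, though with less product and probably more duplicates. Long strands are likelier to suffer a break during heating, and no polymerase can amplify across a severed template.

Ligate, protect with TET2/BGT and bead-purify as usual, but collect the DNA in only 6.6 µL. Combine it with 13.4 µL formamide, so that formamide makes up two-thirds of the volume. Denature at 80 °C for 10 minutes and cool on ice without delay. Make this directly up to 100 µL with the deamination reagents. Do not cut back the formamide or insert a cleanup to protect APOBEC, which handles this amount. After deamination, purify, amplify and size-select with 0.82–0.9 volumes of ProNex beads.

These settings have not been widely tested. Try old and new conditions on one split extract with the same cycle count, then assess duplicates and CpG coverage at equal depth. Verify conversion with unmethylated control DNA. Your short-read protocol can stay as it is.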